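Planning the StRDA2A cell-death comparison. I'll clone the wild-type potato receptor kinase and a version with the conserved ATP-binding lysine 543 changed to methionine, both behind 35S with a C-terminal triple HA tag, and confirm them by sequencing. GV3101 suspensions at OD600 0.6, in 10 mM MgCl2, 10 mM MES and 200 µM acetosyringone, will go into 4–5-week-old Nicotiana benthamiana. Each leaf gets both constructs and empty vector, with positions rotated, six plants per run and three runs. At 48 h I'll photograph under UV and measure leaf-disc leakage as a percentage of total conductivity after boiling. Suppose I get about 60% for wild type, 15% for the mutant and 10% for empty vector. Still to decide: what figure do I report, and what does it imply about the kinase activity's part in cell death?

Leakage is already expressed against each sample's total conductivity, which corrects for differences in tissue amount and electrolyte content. The 10% with empty vector is the background from cutting, infiltration and Agrobacterium, and all three treatments share it. Wild type therefore adds 50 percentage points and the mutant adds 5. The mutant retains 5/50, or 10%, of the receptor-dependent response. Comparing 15 directly with 60 would give a 75% reduction, which understates the effect by leaving the background in.

Having all three treatments on each leaf lets me subtract the background within leaves. I'll average the plants within each run and show the three run means with their spread, alongside the UV photographs. Whether the mutant's remaining 5 points differ from zero will depend on that spread.

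Could the mutant be inactive just because there is less of it? It would take a large drop in abundance to erase nine tenths of the response to a 35S-driven receptor. The constructs share their promoter, tag and inoculum, and replacing this lysine with methionine normally cripples phosphate transfer while leaving the fold intact. Loss of catalysis is much the likelier explanation, and a routine anti-HA blot at about 24 h, before the tissue collapses, can document accumulation for the figure.

I'll report leakage of about 60% for wild type, 15% for K543M and 10% for empty vector, which is a reduction of about 90% in receptor-induced leakage. This indicates that StRDA2A needs its kinase activity for most or all of the cell death it triggers when overexpressed in N. benthamiana.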